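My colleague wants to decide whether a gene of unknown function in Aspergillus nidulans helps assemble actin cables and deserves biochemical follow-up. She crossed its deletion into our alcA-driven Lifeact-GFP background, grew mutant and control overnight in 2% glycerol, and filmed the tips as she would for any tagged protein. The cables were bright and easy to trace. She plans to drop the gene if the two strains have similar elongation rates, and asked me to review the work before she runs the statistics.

These movies cannot support that decision. On glycerol, derepressed alcA supplies enough Lifeact to stabilize cables, possibly by displacing native actin-binding proteins. One should expect cables about threefold too long that elongate about sixfold too slowly, without any change in colony size. Sharing the marker does not guarantee that the error cancels, since stabilization could hide or distort the deletion's effect. I recommend repeating the work as follows.

First, and above all, replace glycerol with 2% threonine plus 0.01% glucose in minimal medium. The small amount of repressor holds induction below the glycerol level while leaving cables visible. Grow both strains overnight at 28°C and keep them in this medium on the microscope. Dispense the glucose accurately, because tenfold more almost extinguishes fluorescence, and leaving it out produces swollen, overbranched hyphae.

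Second, try a few glucose levels close to 0.01% in the chambers she normally uses. Select the dimmest that allows tracking, and match spore input, volume and growth time, because glucose use may alter expression.

Third, collect 30–60 s movies with frames 100–200 ms apart. For each cable that stays in focus, divide the distance gained or lost by the time taken. Keep growth and shrinkage separate, and record length just before breakdown.

Fourth, inspect the control before comparing genotypes. It should have normal tips and cables of about 2–5 µm that change length at roughly 0.4–0.6 µm/s. Tangled cables or speeds near 0.1 µm/s call for a little more glucose.

Finally, the evidence behind this medium is slim, and modest slowing may persist, so confirm the outcome with GFP-tropomyosin if possible. Use strains without Lifeact, as two labels on one stabilized cable will agree regardless. An alcA-driven tropomyosin fusion does belong in 2% glycerol, since it shows no clear cables in the mixture. She can then judge whether to pursue the gene.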